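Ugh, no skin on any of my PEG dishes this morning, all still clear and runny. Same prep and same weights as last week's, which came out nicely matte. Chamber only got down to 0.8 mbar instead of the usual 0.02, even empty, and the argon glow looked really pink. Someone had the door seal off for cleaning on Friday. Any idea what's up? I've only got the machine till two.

You almost certainly have an air leak at the door seal. Poor vacuum with the chamber empty clears your PEG, and nitrogen turns an argon glow pink. That much air lowers the ion energy and shifts the balance from crosslinking towards oxidation and etching, so no skin forms. There's a good chance you can fix this before two.

Vent, take the seal out and wipe it, the groove and the door face with a lint-free wipe barely damp with isopropanol. Look for a hair, nick or twist, and check that it's the right way round if it has a lip. Let it dry, then press it in at four opposite points before working round, so it doesn't stretch. Only grease it if that's normal for this machine. Pump down empty with the gases off, pressing on the door at first. You should know within your usual pumpdown time.

If it still stalls, fit a spare seal and check that the vent valve and pump's gas ballast are closed and any clamps disturbed on Friday are tight. With the plasma off, put a little isopropanol around each suspect joint and watch for the gauge to jump or dip.

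If that finds nothing, isolate the pump and watch the pressure for two minutes. A steady climb means a leak. A rise that levels off suggests moisture or solvent from cleaning, which more pumping will clear. If it holds, look at the pump and its oil.

Once you're near 0.02 mbar, run argon plasma empty for five to ten minutes, check that the colour is normal, and treat one fresh dish at your usual settings. If it turns matte, run the rest. Weigh out fresh PEG while you wait, as this morning's may be oxidised.

If the pressure is still high by one, report the seal and rebook, because extra power or time won't make up for that much air.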